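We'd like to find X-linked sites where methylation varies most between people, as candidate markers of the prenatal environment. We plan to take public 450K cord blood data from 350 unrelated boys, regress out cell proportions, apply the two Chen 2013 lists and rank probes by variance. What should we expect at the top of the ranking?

You are selecting extremes after trusting someone else's list to remove a competing source of extremes. Should that list have a blind spot where you're searching, the unwanted signals stay in, and ranking concentrates them.

The competitor here is sequence variation. A variant at the measured CpG or near the probe's end can split boys, with their single X, into two widely separated groups. Although Chen's cross-reactive list reaches X and Y, the polymorphic one flags neither, probably because of the reference it was built from. I would therefore expect some of your leading sites to reflect inherited alleles, which you could mistake for traces of prenatal exposure. How many is hard to predict.

Heavy filtering across the array is no guarantee of any filtering on the X. Break each list down by chromosome first, and switch to an up-to-date polymorphism annotation with X entries, ideally covering the last five bases and extension site. Roughly 150–180 X probes should drop out at allele frequencies above 1%. Then rank the remainder, inspecting the leaders' fluorescence intensities if the boys' ancestry is poorly represented in the reference.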